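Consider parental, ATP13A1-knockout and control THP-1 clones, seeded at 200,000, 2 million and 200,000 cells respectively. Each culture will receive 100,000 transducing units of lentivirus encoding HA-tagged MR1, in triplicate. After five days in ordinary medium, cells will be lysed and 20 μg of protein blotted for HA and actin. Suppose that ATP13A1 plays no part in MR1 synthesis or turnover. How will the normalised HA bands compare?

Let's put virus per cell on the board first. The parental and control cultures each get 100,000 units for 200,000 cells, a multiplicity of 0.5. The knockout gets the same dose for 2 million cells, a multiplicity of 0.05. With Poisson infection, we expect about 39% of parental and control cells to be transduced, against about 5% of knockout cells. That is an eightfold gap in positive cells and a tenfold gap in average vector copies.

Does normalisation rescue us? We load 20 μg from each culture, which represents roughly the same number of cells, and actin comes from all of them whether transduced or not. The knockout's HA is therefore diluted by untransduced cells while its actin looks normal. Five days in ordinary medium provides no selection, so transduced and untransduced cells grow together and the proportions persist.

We should also ask whether the nominal multiplicities exaggerate the gap. In a sparse suspension much of the virus never meets a cell, so the denser culture may capture more of it. To erase the difference, however, it would need about ten times as many successful integrations from the same dose. Some compensation is plausible, but we can't count on that much. The denser culture is also likelier to exhaust its medium, which would tend to lower expression further.

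So we expect similar parental and control bands and a much weaker knockout band, roughly a tenth as strong after actin normalisation, or somewhat more if virus capture improves. It will look as though ATP13A1 is needed to make or stabilise MR1, even though it plays no part. We should seed equal numbers in equal volumes, give the same virus dose, and check delivery by vector copy number or a co-expressed marker. With delivery matched, the three bands should be about equal.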